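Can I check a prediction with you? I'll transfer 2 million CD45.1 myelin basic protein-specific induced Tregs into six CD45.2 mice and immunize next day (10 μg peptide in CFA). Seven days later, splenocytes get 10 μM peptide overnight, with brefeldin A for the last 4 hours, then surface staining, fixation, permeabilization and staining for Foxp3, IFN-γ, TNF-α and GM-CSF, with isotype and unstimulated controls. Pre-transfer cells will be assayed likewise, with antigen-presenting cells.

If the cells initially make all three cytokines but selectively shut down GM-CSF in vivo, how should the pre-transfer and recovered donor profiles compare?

Peptide recall with intracellular staining was developed for conventional effector and memory T cells. It relies on the cells seeing presented antigen, making cytokine while brefeldin A is present, and retaining recognizable cytokine after fixation. Tregs often make little effector cytokine, but yours start out making all three, and the spleen supplies antigen-presenting cells. CD45.1 also identifies the donors whether or not they keep Foxp3.

One possibility is that the GM-CSF stain fails after fixation and mimics a shutdown. However, GM-CSF is routinely stained in fixed mouse T cells, and your pre-transfer cells undergo the same procedure, so their positive signal shows that the antibody and buffers work together. A failure would have to affect only GM-CSF, and only in the recovered samples, and nothing about spleen makes that likely. Any GM-CSF-positive host effector cells in the same tube would give further reassurance.

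Another is that the recovered cells respond poorly, or finish responding before the last four hours. General unresponsiveness would also reduce IFN-γ and TNF-α, and a late collection window should penalize TNF-α, which peaks early, more than GM-CSF. Neither would readily produce a selective loss of GM-CSF.

You should therefore see peptide-induced IFN-γ, TNF-α and GM-CSF before transfer. Among recovered CD45.1 donor cells, the GM-CSF-positive fraction should fall sharply towards the unstimulated background, while clear IFN-γ-positive and TNF-α-positive populations remain, though not necessarily at their original percentages. Cells making all three should largely give way to cells making IFN-γ, TNF-α or both. Compare the whole donor gate first, then split by Foxp3 to see whether the change also holds in any cells that have lost it.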